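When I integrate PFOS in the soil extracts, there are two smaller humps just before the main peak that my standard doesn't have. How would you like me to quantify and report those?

I'd include them and report total PFOS, with linear and summed branched results alongside. They are almost certainly branched isomers, which elute just before linear PFOS and are common in soil. Your standard is probably linear only.

Confirm this by injecting a certified linear and branched mixture and matching retention times in both the m/z 499 to 80 and 499 to 99 transitions. Ion ratios differ between isomers, so don't reject the humps for failing the linear ratio. If a hump has no 99 signal and doesn't match the mixture, investigate it as an interference before including it.

Ideally, calibrate with that mixture using its certified proportions. Integrate the two humps together and the linear peak separately, using consistent baselines and your labelled PFOS internal standard for both. Make sure the acquisition window captures the earliest hump. If you follow EPA Method 1633, report the isomers as one summed result.

If you only have the linear standard, quantify the humps against that curve and flag the branched result as estimated, since response varies by isomer.

Report in ng/g dry weight, stating the transition, the calibration standard and whether values refer to the acid or anion. Check the certificate, because concentrations given as a salt need converting.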